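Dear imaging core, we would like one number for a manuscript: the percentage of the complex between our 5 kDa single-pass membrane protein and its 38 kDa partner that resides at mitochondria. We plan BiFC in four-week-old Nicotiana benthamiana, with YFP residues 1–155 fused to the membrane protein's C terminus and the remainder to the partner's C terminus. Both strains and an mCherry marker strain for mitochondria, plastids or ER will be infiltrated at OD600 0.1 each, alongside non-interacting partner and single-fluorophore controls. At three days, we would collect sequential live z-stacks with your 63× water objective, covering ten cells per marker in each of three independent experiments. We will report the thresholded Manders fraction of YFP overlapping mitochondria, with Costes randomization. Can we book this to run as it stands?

I need this percentage to describe the native complex, so I start with how the tagged protein is made. At 5 kDa it has about 45 residues, roughly 20 of them in the membrane span. A ribosome's exit tunnel typically holds 30 to 40, so the native protein should be released before that span has fully emerged, and be targeted after translation, much like a tail-anchored protein.

Adding 155 residues to its C terminus changes that. The hydrophobic span now emerges while translation continues, where signal recognition particle can capture it and take it to the ER. The tag also extends the short C-terminal flank that often helps such proteins choose among mitochondria, plastids and ER. I can't say this fusion will be misdirected, but the risk bears directly on the requested number.

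Once inserted, it fluoresces only where its YFP fragment faces the same compartment as the partner's, so some complexes could be invisible. And because reassembled YFP is essentially irreversible, a misplaced fusion could trap partner and accumulate signal for three days. Would the controls reveal this? The non-interacting partner tests specificity, but a real partner can bind at the wrong membrane. The modest infiltration density limits overexpression without restoring targeting.

At the microscope I have fewer worries. Sequential acquisition and single-fluorophore controls address bleed-through, and switching by line ordinarily copes with moving mitochondria. Three independent experiments are reasonable. Costes randomization, though, shows only that overlap exceeds chance, and the Manders fraction would faithfully measure a mistargeted complex too.

So I would not book the full series as it stands. I would book a short pilot comparing the present construct with one carrying the fragment on the membrane protein's N terminus, which preserves its release before targeting. Since that tag could also interfere, I would check both against the distribution of the untagged protein by fractionation and immunoblot. The full series should use a construct that matches, with the result reported as the share of BiFC signal at mitochondria. I am confident this validation is needed, though unsure which construct will pass.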